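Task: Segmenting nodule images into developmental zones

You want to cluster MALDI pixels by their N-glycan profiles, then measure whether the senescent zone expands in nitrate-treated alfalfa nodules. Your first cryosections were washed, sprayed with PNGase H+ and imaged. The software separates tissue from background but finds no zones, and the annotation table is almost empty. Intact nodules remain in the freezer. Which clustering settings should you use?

Likely cause: There are no glycan profiles to cluster. Unfixed plant sections may lose their glycoproteins during washing or leave the glycans inaccessible.

Remedy: Give the spare nodules 24 hours in 10% formalin, then prepare paraffin sections. After dewaxing and rehydration, steam in citraconic buffer (about pH 3, 30 minutes). Desiccate directly, because a water exchange removes the acidity PNGase H+ requires. Digest and image again.

Check: This remedy has limited support and success differs among labs. Confirm on-tissue xylosylated and core-fucosylated glycans in one section before resuming segmentation.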